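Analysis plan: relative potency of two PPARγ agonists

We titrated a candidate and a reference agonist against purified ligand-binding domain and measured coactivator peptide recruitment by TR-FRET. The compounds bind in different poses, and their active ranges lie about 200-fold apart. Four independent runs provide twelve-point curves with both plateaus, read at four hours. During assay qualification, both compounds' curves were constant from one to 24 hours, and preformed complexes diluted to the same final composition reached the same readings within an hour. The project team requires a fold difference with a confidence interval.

A hastily quoted fold difference can mistake a difference in speed for a fixed difference in potency. That happens with accumulating cellular signals, such as secreted luciferase, when a slow agonist's EC50 keeps falling after a fast one's has settled. Such data call for full curves at several times and an onset comparison at equally effective doses.

Although our compounds differ in pose and active range, this assay reports the amount of complex present at the moment of reading. Both curves stop changing by one hour, and association and dilution lead to the same values. The four-hour measurements are therefore at equilibrium, and we will calculate an ordinary EC50 ratio.

1. We will divide acceptor emission by donor emission for each well and normalize to the vehicle and maximal reference controls on its plate.

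2. We will fit a four-parameter logistic curve to each compound within each run. We will inspect the residuals and confirm that the data constrain both plateaus.

3. For each run, we will calculate d = log10(EC50_reference/EC50_candidate). Replicate wells will contribute to the fit, but the run will be the unit of replication.

4. We will calculate the mean and standard deviation of the four values of d. The 95% confidence limits will be mean ± 3.18 × SD/√4, using the t distribution with three degrees of freedom.

5. We will raise ten to the power of the mean and of each limit to obtain the fold difference and its interval. Values above one will indicate that the candidate is more potent.

6. We will tabulate the maxima and Hill slopes beside the EC50 values, since curves of different shape need not have the same separation at other response levels.

The report will give one potency ratio for coactivator recruitment under these assay conditions. No additional incubation times or onset experiments are needed.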